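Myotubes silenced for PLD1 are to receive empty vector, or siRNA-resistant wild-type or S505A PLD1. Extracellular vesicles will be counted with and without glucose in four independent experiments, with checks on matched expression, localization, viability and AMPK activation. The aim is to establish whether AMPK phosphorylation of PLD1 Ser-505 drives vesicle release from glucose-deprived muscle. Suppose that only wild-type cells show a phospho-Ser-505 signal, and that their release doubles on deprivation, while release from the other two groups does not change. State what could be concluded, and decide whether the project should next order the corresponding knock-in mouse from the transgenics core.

Wild-type rescue against an unresponsive empty vector would show that the deprivation response needs PLD1, and would argue strongly against an off-target siRNA effect. Matched expression and localization would exclude missing or misplaced mutant protein. The viability checks would make debris from dying cells an unlikely source of the doubling, and comparable AMPK activation would show that all groups sensed the stress.

What else would make S505A behave exactly like empty vector? An enzyme crippled by the substitution would. A protein can be abundant and correctly located yet make little phosphatidic acid. If release merely requires working PLD1, while the glucose signal acts elsewhere, every stated observation follows. The absent phospho-signal cannot distinguish these readings, because removing the serine abolishes it either way.

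Would equal release in glucose settle the matter? It would not if empty vector also releases normally, since basal release would then say nothing about PLD1 function. Conversely, had S505A rescued, the site would have looked dispensable, so the failure is informative but has more than one explanation.

Is AMPK necessarily the kinase responsible? Glucose withdrawal changes several signaling pathways, and activation alongside phosphorylation does not establish dependence. Four independent experiments can make the pattern reliable without resolving either ambiguity. A knock-in mouse would carry the same substitution, and so the same uncertainty, at far greater cost.

The supportable conclusion is that deprivation-induced release requires PLD1 and is lost when Ser-505 becomes alanine. I would hold the mouse order for two tests in the existing myotubes. First, compare mutant and wild-type lipase activity by transphosphatidylation, basally and with an AMPK-independent stimulus such as phorbol ester. Second, deplete the AMPK catalytic subunits in wild-type rescued cells and measure phosphorylation and release on deprivation.

If S505A retains activity and AMPK depletion blocks both responses, order the mouse. If the mutant is broadly impaired, or the responses persist without AMPK, this mouse would not test the proposed mechanism and should not be ordered.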